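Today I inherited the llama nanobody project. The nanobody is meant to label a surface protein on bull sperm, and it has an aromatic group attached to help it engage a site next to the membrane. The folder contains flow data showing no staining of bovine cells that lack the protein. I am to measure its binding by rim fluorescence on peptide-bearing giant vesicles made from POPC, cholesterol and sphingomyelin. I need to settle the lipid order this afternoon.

My first instinct is to order just those three lipids. But cholesterol-rich vesicles can capture aromatic conjugates without antigen, whereas cells are probably protected by their sugar coat. I could mistake stickiness for recognition.

I'll also order DSPE-PEG2000 and try 0 to 5 mol% in peptide-free vesicles, keeping the least that lowers the conjugate's rim signal to the plain nanobody's background. I expect around 3 mol%, although that figure comes from one Fab. Only then will I add peptide, checking that an alanine mutant stays dark.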